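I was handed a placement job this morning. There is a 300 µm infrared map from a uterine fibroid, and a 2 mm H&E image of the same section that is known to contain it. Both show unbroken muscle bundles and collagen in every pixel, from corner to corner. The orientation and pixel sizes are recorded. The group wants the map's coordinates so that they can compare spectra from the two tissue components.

A hasty match can put a map on the edge of a section when it belongs in the interior. That happens because mutual information credits any consistent pairing of labels, including tissue with glass, so partly empty windows can win. If I were searching a whole slide, I would mark background in both images and penalize pairing it with tissue.

But what could attract the match here? Every pixel in both images is tissue, and no window inside this H&E image contains glass or a hole. The fractions of mismatched and shared background are zero at every position. The restricted form of mutual information would give exactly the ordinary score, so I will use the ordinary one.

I'll resample the stain to the infrared pixel size and run k-means, starting with eight spectral and ten color clusters. Then I'll compute mutual information at every shift that keeps the map inside the image, and take the maximum. Muscle bundles can resemble one another, so I'll look for rival peaks, inspect the collagen boundaries in an overlay, and repeat with other cluster counts. If the position holds, I'll send the coordinates.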